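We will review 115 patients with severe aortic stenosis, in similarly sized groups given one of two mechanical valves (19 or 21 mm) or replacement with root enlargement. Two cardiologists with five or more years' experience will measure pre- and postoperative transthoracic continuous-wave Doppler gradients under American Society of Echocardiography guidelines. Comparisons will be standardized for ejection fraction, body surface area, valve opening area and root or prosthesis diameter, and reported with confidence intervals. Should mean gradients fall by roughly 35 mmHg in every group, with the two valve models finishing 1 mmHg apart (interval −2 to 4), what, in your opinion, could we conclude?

Let's start with what Doppler senses, which is blood velocity, converted to a gradient as four times its square. A 5% velocity error therefore gives about a 10% gradient error, roughly 5 mmHg before surgery and 1–2 afterwards. Could our readers create the result? They couldn't plausibly produce a 35 mmHg fall. Their random disagreement is already reflected in the interval, and hiding a meaningful valve difference would require a bias of several mmHg tied to one model, which is unlikely with both following the same guidelines.

What else lowers velocity? Reduced flow does, but if the obstruction remained, taking a gradient from around 50 to 15 would require flow to fall by nearly half in every group. That isn't credible in recovering patients. Mechanical valves also have fast central jets that make Doppler exceed catheter gradients, but this would tend to understate the relief.

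We should also check that the opening area we standardize for is the preoperative one. Postoperative area largely determines the gradient, so adjusting for it could erase a real difference between models. Similar falls in the raw measurements would be reassuring here.

With that baseline adjustment, we could conclude that all three approaches substantially relieve the obstruction and that the two models give similar resting Doppler gradients. The data would be compatible with one being 2 mmHg lower to 4 mmHg higher, a clinically small range. This wouldn't establish equal exercise performance or long-term outcomes, or show that root enlargement was unnecessary in those selected for it.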